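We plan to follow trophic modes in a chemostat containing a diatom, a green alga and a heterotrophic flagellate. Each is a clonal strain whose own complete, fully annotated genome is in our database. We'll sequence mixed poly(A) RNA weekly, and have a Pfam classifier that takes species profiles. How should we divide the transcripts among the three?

People often fear confusing close relatives, but your three lineages are far enough apart to separate well by sequence.

The subtler issue in mixed samples is that one reference shapes every profile, so weekly agreement can't reveal its faults. In field plankton, a trophic switch can appear with one binning database and vanish with another. The probable explanation needs organisms whose genes are missing from, or poorly matched by, the reference: their transcripts drop out and look unexpressed.

You have complete gene sets for the very strains in the vessel, so those gaps are absent. One database will do.

Search your predicted proteins against it and assign each to its best hit, starting with a cutoff of 90% identity. Build a Pfam profile per species and week, apply the model's feature list and training scaler, and classify every profile that meets its completeness rule.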